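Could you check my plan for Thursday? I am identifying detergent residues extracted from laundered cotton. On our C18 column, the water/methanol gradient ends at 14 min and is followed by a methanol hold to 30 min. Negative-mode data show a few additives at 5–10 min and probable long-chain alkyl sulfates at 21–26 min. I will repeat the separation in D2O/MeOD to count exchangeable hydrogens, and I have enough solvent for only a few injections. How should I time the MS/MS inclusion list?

Most people would copy the normal retention times and allow about ±0.4 min. That suits your additives, but it could miss the alkyl sulfates entirely. Surfactants with a polar head and a long apolar tail that normally elute in the methanol hold can arrive up to about 10 min earlier in deuterated eluents, bunched into sharper peaks.

1. Schedule every late target from 12 min, before the gradient finishes, to about 28 min. Keep that late limit because some peaks do not move.
2. For n exchangeable hydrogens in the neutral molecule, add (n−1) × 1.00628 to the normal negative ion. Alkyl sulfate ions should therefore keep their m/z. Isolate about 1 m/z.
3. Look first at 14–17 min, and confirm pairs by accurate mass, fragments and homologues moving consistently.
4. If something seems absent, search the earlier full scans before spending solvent on a longer run.

The evidence comes from one laboratory and column type, so run a late surfactant standard in both eluents before narrowing any window.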